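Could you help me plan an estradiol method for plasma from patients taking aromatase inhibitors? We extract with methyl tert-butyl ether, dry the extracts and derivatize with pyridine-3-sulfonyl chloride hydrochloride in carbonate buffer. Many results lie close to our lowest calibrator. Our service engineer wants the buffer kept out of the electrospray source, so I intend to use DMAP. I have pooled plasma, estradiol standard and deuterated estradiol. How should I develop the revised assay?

Build it around quinuclidine, because the base is the choice most likely to decide your sensitivity. Quinuclidine should perform about as well as carbonate. With your reagent, DMAP is likely to deliver less than half as much derivative, raising the quantification limit two- to threefold at unchanged noise. Deuterated estradiol cannot bring that signal back. DMAP also loses about a third with dansyl chloride, although it works with the activated aryl fluoride MPDNP-F, so match the base to the reagent. Quinuclidine's greater basicity may help deprotonate the phenol, but that explanation is unproven.

1. Add your sulfonyl chloride and an acetonitrile solution of quinuclidine free base to the dried residue. Include enough base for the HCl released, plus one extra equivalent because your reagent is a hydrochloride.
2. Try 60 °C for 15 minutes first. These are dansylation conditions, so they need confirming for your reagent.
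3. Test several base concentrations and heating times in replicate spiked plasma extracts, and settle where the product signal stops rising.
4. Prepare a carbonate benchmark with the same amount of estradiol, since even a poor reaction can plateau. Put both sets through identical desalting to protect the source.
5. Compute relative yield as 100 × (product area with quinuclidine)/(product area with carbonate), looking for about 100%. Work with absolute areas, because the co-derivatized standard cancels losses out of a ratio.
6. Infuse preformed derivative after the column while injecting a reaction blank. A dip at the derivative's retention time reveals ion suppression, whereas a steady trace with low product area points toward poor conversion.
7. Send the early-eluting base to waste and establish the quantification limit in plasma.

Support for this choice is limited, which makes your own benchmark important. Equaling carbonate does not prove complete conversion, so measure leftover estradiol if you need to know that.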